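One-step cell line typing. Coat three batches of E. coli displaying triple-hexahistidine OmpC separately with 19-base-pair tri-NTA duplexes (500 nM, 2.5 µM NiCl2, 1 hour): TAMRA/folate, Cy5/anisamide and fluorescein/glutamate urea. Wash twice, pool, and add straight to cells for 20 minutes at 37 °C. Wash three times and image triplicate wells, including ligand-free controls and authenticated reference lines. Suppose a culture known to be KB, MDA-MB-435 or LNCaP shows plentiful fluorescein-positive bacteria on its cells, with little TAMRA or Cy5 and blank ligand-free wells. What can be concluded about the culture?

Your reading depends on fluorescein still marking bacteria that carry glutamate urea, the PSMA ligand. Because the coats are non-covalent, duplexes could in principle swap after pooling. However, tri-NTA binds clustered His tags tightly, free duplex has been washed away, and the incubation lasts only 20 minutes. Each dye also travels with its own ligand. Exchange extensive enough to matter would give bound bacteria carrying several colours, whereas yours are predominantly one.

Nonspecific adhesion is the other candidate, but all three batches use the same strain and scaffold, so sticky cells should collect all three colours and the ligand-free bacteria too. Your blank controls argue strongly against that.

With the reference lines staining as expected, you can conclude that the culture shows glutamate urea-dependent binding consistent with surface PSMA, which identifies it as LNCaP among these three candidates. KB should have recruited the TAMRA/folate bacteria, and MDA-MB-435 the Cy5/anisamide bacteria. The weak signals in those channels do not prove that folate or sigma receptors are absent, but the identification does not require that.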